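One dalton separates two metabolites that beetles excrete after eating a plant defence compound. I read today that the lighter, amino form turns spontaneously into the hydroxy form during purification. Anyone analysing only the purified material overestimates the hydroxy form, and may go hunting for the wrong enzyme.

My other reading was crystallography. Over weeks in wet ethanol, a normally stable trifluoromethyl group can occasionally become a carboxylic acid, so the crystal contains something the chemist never put in. In both cases, chemistry continues during a step regarded as mere handling.

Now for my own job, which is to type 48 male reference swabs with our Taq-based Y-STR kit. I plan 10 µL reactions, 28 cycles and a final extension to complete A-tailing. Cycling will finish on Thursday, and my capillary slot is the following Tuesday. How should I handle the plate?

I have a gap between making something and measuring it, with the reactants still together. Such mixtures drift from the original form towards later ones. My equivalent of the amino metabolite, or the intact fluorinated compound, is the A-tailed allele, N. Unlike them, it sits beside an enzyme, which gives me something to inhibit. If extension continues, I will size alleles too long and record false microvariants.

A-tailing isn't necessarily the end. With susceptible kits, a peak at N+1 grows even at 4°C, probably because Taq adds a second untemplated base, and it can eventually replace N. Extra polymerase or longer final extension encourages it, so I'll use only enough to remove the untailed peak. On Thursday the plate goes straight from the cycler to −20°C, and stays there until I prepare Tuesday's injections.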